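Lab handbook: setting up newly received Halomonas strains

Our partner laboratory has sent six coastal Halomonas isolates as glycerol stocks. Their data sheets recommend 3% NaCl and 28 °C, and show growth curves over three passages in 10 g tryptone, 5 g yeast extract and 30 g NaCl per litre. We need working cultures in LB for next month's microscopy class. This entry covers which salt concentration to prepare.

1. Check which medium the recommendation refers to. Salt requirements can rise when Halomonas moves from Marine Broth into LB, where 8% NaCl is the better starting point. These sheets already describe LB, so the recommendation applies directly.
2. Prepare LB with 30 g total NaCl per litre. Count the salt in any premix, because it contributes to that total.
3. Inoculate and incubate at 28 °C, since these conditions already support repeated growth.
4. Subculture once to confirm recovery from shipping. No salt screen is needed.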